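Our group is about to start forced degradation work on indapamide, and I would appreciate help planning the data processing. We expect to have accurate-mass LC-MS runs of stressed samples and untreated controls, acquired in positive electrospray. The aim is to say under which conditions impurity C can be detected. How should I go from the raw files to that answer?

These files record the ions that reach the detector as each compound elutes, and an extracted chromatogram shows only the narrow slice you request. For impurity C, the bulk of the signal may lie at m/z 147.0917, outside the slice around its calculated [M+H]⁺ of 149.1073. Request both slices for every sample and control. Run a freshly prepared standard alongside them to select the measuring ion and fix the retention time, since the aminoindole degradant produces 147.0917 too. List a stress condition as positive when the selected ion peaks at that time.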